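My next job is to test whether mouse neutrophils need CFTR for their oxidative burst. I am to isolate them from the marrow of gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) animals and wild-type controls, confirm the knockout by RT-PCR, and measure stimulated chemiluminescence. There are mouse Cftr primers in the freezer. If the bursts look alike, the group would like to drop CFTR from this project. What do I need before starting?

I need to account for the human gene these mice carry. It is supposed to be confined to the gut, yet their cultured marrow-derived macrophages express it, which means normal behavior in those cells cannot rule out a need for CFTR. Whether that extends to neutrophils isn't established, so I must look in my own preparation. The freezer primers would confirm the knockout and overlook any human transcript.

I'll get primers that amplify CFTR from both species and run purified knockout and wild-type neutrophils side by side. I'll treat the RNA with DNase and include tubes without reverse transcriptase, since stray transgene DNA could fool me. Then I'll sequence the products. Human sequence in the knockout, with those tubes blank, means the transgene is expressed.

If the neutrophils prove to lack both species' CFTR, this colony is a reasonable source. If they express it, I'll try Cftr-null donors with no gut correction, just a few initially because many die young of bowel obstruction. I'm ordering the primers before I book the luminometer.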